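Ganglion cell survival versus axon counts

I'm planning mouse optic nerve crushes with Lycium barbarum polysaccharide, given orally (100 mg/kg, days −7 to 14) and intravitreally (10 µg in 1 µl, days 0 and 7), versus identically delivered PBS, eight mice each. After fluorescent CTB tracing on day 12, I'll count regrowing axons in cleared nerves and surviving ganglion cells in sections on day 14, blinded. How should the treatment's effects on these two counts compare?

Let's follow a ganglion cell to each count. Of roughly 45,000, perhaps a fifth survive two weeks after crush. We should identify them with RBPMS, since CTB also enters other retinal cells. To enter our axon count, a survivor must also grow through the lesion, take up CTB and transport it to the counting site. Most stall at the crush. Two days is adequate for transport, so the main loss is biological.

Now we follow the polysaccharide. Little of the oral dose should reach the retina intact, but the injected dose meets ocular immune cells directly. PBS controls for needle injury, which therefore shouldn't create a group difference. It doesn't control for inflammation caused by the polysaccharide or contaminating endotoxin, which is plausible at 10 µg and could raise both counts. That would change the mechanism we claim, so we should check endotoxin, lens damage and macrophages.

If the treatment works, we should expect many more rescued cells than additional axons, with roughly thousands of survivors against tens to hundreds of regrowing axons. The axon fold change could nevertheless be larger because its baseline is near zero. We should report both separately, without assuming proportionality or direct neuronal action.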